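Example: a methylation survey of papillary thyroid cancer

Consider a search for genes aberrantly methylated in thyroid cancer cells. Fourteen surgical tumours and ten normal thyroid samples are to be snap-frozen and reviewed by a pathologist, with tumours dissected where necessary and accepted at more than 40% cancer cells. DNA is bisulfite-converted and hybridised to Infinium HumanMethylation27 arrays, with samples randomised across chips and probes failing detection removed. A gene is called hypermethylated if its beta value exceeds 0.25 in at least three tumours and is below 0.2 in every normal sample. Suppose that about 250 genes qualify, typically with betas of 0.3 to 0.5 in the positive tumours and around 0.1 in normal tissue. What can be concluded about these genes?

A beta value approximates the methylated fraction of all DNA copies in a sample, so the first question is which cells supply the extra signal. Dissection enriches cancer cells but retains leukocytes, which have their own methylation patterns. To raise beta from 0.1 to between 0.3 and 0.5, leukocytes methylated at 0.9 would have to contribute roughly an extra 25 to 50% of the DNA. Trapped blood cannot plausibly do this, since red cells have no nuclei. Dense lymphocytic thyroiditis could, but it would be evident on pathology review. The locus would also have to be methylated in leukocytes yet unmethylated in normal thyroid, whereas this array mainly samples promoter CpG islands, most of which are unmethylated in both. Infiltration could therefore explain some calls, particularly at tissue-specific promoters outside islands, but is unlikely to explain most.

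Bisulfite treatment could also mislead, because unconverted cytosine reads as methylated. However, residual non-conversion is usually around a percent or less, far short of a rise of 0.2 to 0.4, and substantial failure would lift unmethylated probes broadly and show in the conversion controls. Snap-freezing avoids fixation damage, while randomisation keeps chip effects from tracking diagnosis.

The observed values fit methylation in the cancer cells well. At 50% purity, with other cells at 0.1, a cancer-cell beta of 0.5 to 0.9 gives a measured value of 0.3 to 0.5. Admixture thus mostly dilutes true changes and causes genes to be missed.

These genes can reasonably be taken as candidates with recurrent hypermethylation at the assayed CpGs in a subset of papillary thyroid cancers, most probably arising in the cancer cells. Calls near the threshold or confined to heavily inflamed tumours are the least secure. Whether the methylation silences the genes or drives the cancer requires expression and functional evidence.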